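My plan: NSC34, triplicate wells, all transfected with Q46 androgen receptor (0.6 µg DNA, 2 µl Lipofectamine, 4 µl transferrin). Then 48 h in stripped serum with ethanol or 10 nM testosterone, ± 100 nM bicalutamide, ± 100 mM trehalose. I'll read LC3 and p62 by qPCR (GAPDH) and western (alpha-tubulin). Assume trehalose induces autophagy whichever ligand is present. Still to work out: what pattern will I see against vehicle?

Let's start with the baseline. Lipofection can raise autophagy markers, but every well gets the same transfection and stripped serum, including vehicle. To hide trehalose's effect, that stress would have to nearly saturate the response two days later, which is unlikely with these ordinary amounts.

Next we consider whether p62 could mislead us. Autophagy consumes p62 protein, but trehalose also activates TFEB and drives transcription of both p62 and LC3. Over 48 hours, new synthesis can readily match or exceed degradation, so we shouldn't require p62 to fall. Our qPCR will help explain the blot, although measuring flux itself would need a short bafilomycin treatment.

Against ethanol vehicle, we expect testosterone, bicalutamide and their combination to leave both markers near baseline, since they mainly change the receptor's localization and aggregation. All four trehalose conditions should show higher LC3 and p62 mRNA, a clearly stronger LC3-II band relative to tubulin, and a higher LC3-II to LC3-I ratio. The p62 protein will most likely be raised too, though less predictably. Trehalose plus bicalutamide should look much like trehalose alone, with or without testosterone.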